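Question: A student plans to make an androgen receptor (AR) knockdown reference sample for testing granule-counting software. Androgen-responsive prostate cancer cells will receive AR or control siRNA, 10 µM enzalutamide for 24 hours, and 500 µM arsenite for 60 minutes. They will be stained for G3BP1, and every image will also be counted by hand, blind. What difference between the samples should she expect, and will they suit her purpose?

Model answer: Software error is the natural concern, but blind manual counts would expose it. The real weakness is expecting a strongly driven, downstream response to mirror an upstream loss. Near its maximum, a response barely moves when its support shrinks. Cells with only a tenth of their usual US28 receptor, for instance, retain about half its signal, probably because little is needed to occupy the pathway.

Here AR is what shrinks and granule formation is what holds up. She should expect essentially no difference, since arsenite above about 100 µM erases the knockdown effect, probably by overriding a supporting factor. Her reference pair would offer nothing to detect.

She should exploit enzalutamide's ability to sensitise these cells to about 20 µM arsenite, a dose that induces no granules alone. After confirming that each treatment separately leaves background counts, she should combine them and fix at 30 and 60 minutes, when fewer knockdown cells have granules. Assembly is only delayed, so a 75-minute pair should look nearly alike.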